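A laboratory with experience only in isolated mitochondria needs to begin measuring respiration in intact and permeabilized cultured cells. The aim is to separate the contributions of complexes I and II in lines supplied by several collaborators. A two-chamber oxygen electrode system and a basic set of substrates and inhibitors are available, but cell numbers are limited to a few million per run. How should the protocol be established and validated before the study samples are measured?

Establish one sequential protocol on a robust reference line, then optimize permeabilization for each study line. Start with about 1 million cells per mL in 2 mL at 37°C. Calibrate at air saturation daily, and determine zero oxygen and instrumental background. Check first that the signal scales with cell number, since a conventional Clark electrode may need 0.5 mL chambers and several million cells per mL.

For intact cells in culture medium, record routine respiration, add oligomycin (about 1 µM), titrate FCCP in 0.5 µM steps to a maximum, and finish with rotenone (0.5 µM) and antimycin A (2.5 µM). Separating the complexes requires permeabilization, because succinate enters intact cells poorly.

Use MiR05 or a similar buffer for this. With rotenone, succinate (10 mM) and ADP (2.5 mM) present, titrate digitonin in steps of about 2 µg per million cells and choose the lowest dose giving maximal respiration. Cytochrome c (10 µM) should then increase the rate by less than about 10 to 15 percent. A larger rise suggests excess detergent or rough harvesting. Recombinant perfringolysin O is a good alternative if the usable range is narrow.

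In the working protocol, add pyruvate (5 mM), malate (2 mM), digitonin and ADP to measure complex I-linked respiration. Follow with cytochrome c, succinate for the combined rate, FCCP for maximal capacity, rotenone for complex II-linked capacity, and antimycin A for the residual rate to subtract. The pathways are not additive, so subtraction does not give their individual capacities. For a direct comparison in the ADP-stimulated state, run succinate plus rotenone in the second chamber.

Validate on at least three separate days, aiming for variation below about 15 percent, and confirm selective inhibition with rotenone and malonate. Rotenone carryover is a common trap, so wash chambers and stoppers repeatedly with ethanol, then water. Finally, test incoming lines for mycoplasma, standardize medium and confluence, normalize to viable cell count, and rerun the reference line regularly.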